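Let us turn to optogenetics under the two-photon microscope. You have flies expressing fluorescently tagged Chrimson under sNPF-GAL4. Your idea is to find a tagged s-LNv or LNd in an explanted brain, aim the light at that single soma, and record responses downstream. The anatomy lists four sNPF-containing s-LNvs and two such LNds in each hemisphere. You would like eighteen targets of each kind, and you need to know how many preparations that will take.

Most hemispheres will offer you nothing to aim at. The anatomy tells you where the peptide is, but Chrimson follows the driver, which carries out only part of the gene's program. Even antibody-stained 40xUAS-mCD8::GFP reveals next to none of these neurons in females, and under half a cell per class per hemisphere in males. Do not expect a Chrimson tag to do better.

So begin with counts that match your driver, your reporter and your sex. Without them, four and two are merely the optimistic case. I should add that our knowledge here is thin and concerns one line. Females are not proven blank, the sexes may not truly differ, and a knock-in might behave quite differently.

You find out by piloting each sex. Fix brains around ZT20, recognize the neurons through Timeless and PDF, and ask which carry the tag. Look to the mushroom bodies for assurance that your cross and stain worked. Remember that live imaging may reveal fewer still.

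Now divide the targets you want, k, by 2rf, where r is positives per hemisphere and f is the fraction of hemispheres you can use. Imagine r is 0.1 and f is 0.9. Eighteen LNds then require 180/1.8, or 100 brains, where the peptide map promised five.

And if r is practically zero? Choose another driver, or make rarity your result. When n brains show nothing, the 95% upper limit on the proportion with labeling is 1 − 0.05^(1/n), about 14% for twenty. State how many animals, hemispheres, identified cells and positive cells you had.

Perhaps you would rather illuminate everything and subtract the s-LNvs with PDF-GAL80. Then prove that repressor against PDF-GAL4 first, because you cannot watch an invisible signal disappear. Invisible Chrimson might still function, and the peptide may well be present. But before assigning any behavior to those cells, ask which other neurons both driver and repressor reach.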